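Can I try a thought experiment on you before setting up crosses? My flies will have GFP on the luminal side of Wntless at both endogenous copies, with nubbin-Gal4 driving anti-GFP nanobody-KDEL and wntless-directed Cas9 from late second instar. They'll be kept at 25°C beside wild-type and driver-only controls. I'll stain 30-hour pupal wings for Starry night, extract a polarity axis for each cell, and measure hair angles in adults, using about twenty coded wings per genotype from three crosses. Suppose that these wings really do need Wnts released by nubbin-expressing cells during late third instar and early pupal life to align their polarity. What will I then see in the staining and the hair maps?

I first check whether the trap can reach its target. Nanobody-KDEL resides in the secretory lumen, where your GFP is exposed, so it should bind Wntless and hold it in the ER. Both copies are tagged, leaving no untagged pool. Wingless and the other lipid-modified Wnts need Wntless for export, so their release should fall together.

My main worry is that enough Wntless might escape to conceal the requirement. Cas9 editing is mosaic, some repairs preserve function, and existing protein persists after cutting. However, the trap catches both leftover protein and the products of most functional repaired alleles, while cutting reduces the load on the trap. To preserve normal polarity, substantial secretion would have to survive both measures across much of the source tissue. Scattered escaping cells are plausible, but wing-wide rescue seems unlikely. Wingless accumulating in its producing cells and loss of the wing margin would confirm the block.

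I also consider whether it starts early enough. At 25°C, late second instar precedes late third instar by roughly one and a half to two days, which should allow trapping, editing and turnover of previously released Wnt. Wnts from outside the nubbin domain would remain, but your premise is that the supply from within it is necessary.

Under that premise, I expect a visible polarity defect in both readouts. At 30 hours, control wings should show Starry night enriched on proximal and distal cell boundaries, with well-aligned axes. Experimental wings should show axes that are more dispersed or systematically deflected from the proximodistal direction. Individual cells may retain asymmetric staining and agree with their neighbours, because the core polarity proteins can organize locally without a global cue. Adult hairs should show corresponding misdirected patches or swirls, probably on smaller wings with margin defects, while wild-type and driver-only hairs point distally.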